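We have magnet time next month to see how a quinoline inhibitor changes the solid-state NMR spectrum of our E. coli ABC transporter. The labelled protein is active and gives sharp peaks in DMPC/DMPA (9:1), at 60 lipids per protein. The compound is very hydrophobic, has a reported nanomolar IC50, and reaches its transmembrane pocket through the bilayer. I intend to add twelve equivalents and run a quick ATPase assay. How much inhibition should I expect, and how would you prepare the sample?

Expect little or none. DMPC/DMPA can require a few hundred equivalents where about ten suffice in POPE/POPG, possibly because the drug penetrates less well. That forecast has limited support, so test it. Reconstitute in your mixture and in POPE/POPG (4:1), both at 60 lipids per protein. Preincubate for an hour with 1 to at least 300 equivalents, normalizing each series to its solvent control. At 300, drug could constitute 83% of the membrane and disrupt it. Use whichever lipids give inhibition at a low dose, and record your drug-free reference spectrum in those too.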